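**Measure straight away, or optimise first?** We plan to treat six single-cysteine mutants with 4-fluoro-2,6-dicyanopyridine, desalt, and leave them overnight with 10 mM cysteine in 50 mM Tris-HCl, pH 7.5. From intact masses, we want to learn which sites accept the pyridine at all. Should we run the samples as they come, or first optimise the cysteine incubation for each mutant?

**Best answer.** Your second step uses a dilute, charged reactant with little salt present. Such reactions can lag far behind their uncharged relatives, possibly through unscreened repulsion. Here, expect most nitriles to remain unconverted, which would matter if you needed a finished lanthanoid site.

Your question, though, is settled before free cysteine goes in. A protein that has gained 127, 231 or 335 Da carries the pyridine, with zero, one or two condensations respectively. Slow condensation only changes how the labelled protein is divided among those peaks.

So run the samples as they come. Count any of the three masses as attachment, and compare their combined signal with that of unmodified protein.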